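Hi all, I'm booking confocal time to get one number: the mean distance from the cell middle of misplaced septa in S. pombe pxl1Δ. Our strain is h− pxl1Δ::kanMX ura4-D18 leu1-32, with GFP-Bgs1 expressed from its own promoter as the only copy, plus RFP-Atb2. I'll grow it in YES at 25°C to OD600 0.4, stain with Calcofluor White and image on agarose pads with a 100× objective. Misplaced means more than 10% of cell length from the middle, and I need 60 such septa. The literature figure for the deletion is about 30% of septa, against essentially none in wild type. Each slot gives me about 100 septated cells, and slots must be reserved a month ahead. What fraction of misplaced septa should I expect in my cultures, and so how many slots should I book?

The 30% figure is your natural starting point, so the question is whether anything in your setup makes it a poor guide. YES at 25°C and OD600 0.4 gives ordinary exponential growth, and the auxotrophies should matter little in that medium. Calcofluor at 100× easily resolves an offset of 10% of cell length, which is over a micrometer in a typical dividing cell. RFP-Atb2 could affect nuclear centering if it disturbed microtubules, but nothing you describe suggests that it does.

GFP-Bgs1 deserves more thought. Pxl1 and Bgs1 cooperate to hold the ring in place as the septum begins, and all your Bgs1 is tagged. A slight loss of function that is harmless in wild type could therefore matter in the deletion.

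The number you want is meant to describe the deletion, so any effect of the tag threatens the result as well as the schedule. Healthy growth with the fusion as the only copy shows that it makes septa. It does not show that a ring lacking Pxl1 slides just as far, and sharing the tag with a wild-type control would not settle that, since those septa are already centered.

This is as far as argument takes me, and it might well have left me expecting a worse defect. The limited experimental evidence on this fusion points the opposite way: rings slide less in pxl1Δ cells carrying GFP-Bgs1, and their septation defects are partly rescued. Your cultures should therefore give clearly fewer than 30% misplaced septa, although still more than wild type. That applies to this fusion and need not hold for other tags.

More slots would eventually fill the quota, but with septa from a partly rescued mutant. Obtain pxl1Δ with untagged Bgs1, expect about 30% from that strain, and book three slots. They should yield about 90 misplaced septa, whereas two would reach 60 only about half the time. A quick Calcofluor count of the two strains side by side on an ordinary microscope will reveal the difference before you spend confocal time.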